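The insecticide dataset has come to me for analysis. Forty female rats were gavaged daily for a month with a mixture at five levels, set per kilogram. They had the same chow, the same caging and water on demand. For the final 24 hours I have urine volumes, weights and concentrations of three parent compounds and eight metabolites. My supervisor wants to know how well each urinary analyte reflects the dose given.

My first instinct is to multiply every concentration by its volume and expect tighter plots. But what would that remove? These rats lived alike and were sampled over a whole day, so much of the dilution should have evened out. They still differ in absorption and metabolism, and the samples differ in assay recovery. Volume fixes none of that and adds the error of urine left on the funnel. I could make most of the eleven fits worse.

The lipophilic analytes look least promising, since their concentrations may hardly respond to flow. For the polar ones I should hope for a few hundredths of R² and be ready for losses. A middling fit does not show that dilution is responsible. These expectations rest on slim evidence, so concentration is my default and each analyte gets a test.

I will begin by plotting volume by dose. If the mixture shifts urine output, conversion changes the signal, and any kidney effect would void my guesses about size. Then I will calculate concentration × volume, also dividing by body weight if the weights vary.

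With nondetects set aside, I will log concentration and volume and subtract their dose-group means, calling the results c and v. The scatter in log amount is Var(c) + Var(v) + 2Cov(c,v), so the covariance has to pay for the added volume variance. The slope of c on v tells me whether it does. Zero means no flow dependence, −1 means pure dilution, and I need less than −0.5 to come out ahead.

After that I will fit both versions to dose on identical animals and bootstrap within groups for an interval on the R² change. Doubtful gains stay as concentration.

Last, I will inspect rank correlations and overlap between successive doses, in case a poor fit really reflects flattening at the top.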